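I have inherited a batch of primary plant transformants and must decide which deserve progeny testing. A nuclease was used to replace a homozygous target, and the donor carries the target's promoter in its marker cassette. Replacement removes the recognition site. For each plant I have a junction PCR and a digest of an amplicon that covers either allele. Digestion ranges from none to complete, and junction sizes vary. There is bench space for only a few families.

These patterns arise from several kinds of repair. Recombined donor can integrate elsewhere and supply a perfect junction, while changes outside the germline can give half digestion. My apparent heterozygotes may therefore transmit no replacement. Complete resistance probably marks strong, early cutting, so, provided the starting-line control cuts completely, I will advance resistant plants with any junction first. Oversized bands count, since one side may have been end joined. Half-cut plants get the spare places. The evidence is thin, and end joining alone can cause resistance, so selfed offspring must decide.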